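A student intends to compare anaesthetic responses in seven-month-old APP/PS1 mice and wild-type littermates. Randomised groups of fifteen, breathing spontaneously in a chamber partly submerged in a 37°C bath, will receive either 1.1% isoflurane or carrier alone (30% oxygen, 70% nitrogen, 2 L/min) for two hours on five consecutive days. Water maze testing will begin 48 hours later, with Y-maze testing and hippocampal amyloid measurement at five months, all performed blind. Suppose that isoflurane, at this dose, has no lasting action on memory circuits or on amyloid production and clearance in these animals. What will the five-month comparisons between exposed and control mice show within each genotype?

Isoflurane depresses breathing as well as consciousness, so the exposed mice could experience blood gas changes that the controls do not. To alter memory or amyloid five months later, though, these would probably need to involve substantial, repeated hypoxia or severe acidosis. At 1.1%, somewhat below the concentration needed for surgical immobility, mice generally breathe adequately, and 30% oxygen gives a useful margin. Mild carbon dioxide retention is likely but should clear soon after waking. The 2 L/min flow also limits rebreathing: even fifteen mice together would raise chamber carbon dioxide to only roughly 1%.

The bath and dry gas deserve a thought because they act differently on sleeping and awake animals. Anaesthetised mice cool readily, which can increase tau phosphorylation, whereas awake controls may become warm and stressed in the chamber. The bath should prevent the marked cooling that would matter, and partial immersion with continuous gas flow makes serious overheating unlikely. Any modest warmth or fluid loss lasts only two hours a day and is a weak influence beside five further months of transgene-driven deposition. Checking body temperature, chamber temperature and oxygen saturation during exposure would document this. The carrier itself is shared by both groups, and 30% oxygen is too mild to be a credible source of lasting injury.

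On your supposition, I would expect no systematic difference between exposed and control mice of either genotype at five months. Y-maze performance should be similar within each genotype, and hippocampal amyloid should be similarly high in the two APP/PS1 groups, which will then be about twelve months old. Both wild-type groups should have essentially no plaques. The transgenics may well perform worse than their littermates, but to a similar degree with or without isoflurane.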